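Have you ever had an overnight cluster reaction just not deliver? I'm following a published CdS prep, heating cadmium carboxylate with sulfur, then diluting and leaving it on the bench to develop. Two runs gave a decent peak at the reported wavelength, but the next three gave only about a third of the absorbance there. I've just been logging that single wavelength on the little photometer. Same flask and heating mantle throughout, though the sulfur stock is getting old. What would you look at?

I'd look first at a full spectrum, roughly 280 to 500 nm, and make fresh sulfur stock. The stock is my leading suspect given three poor runs in a row, but one wavelength can't distinguish fewer clusters from a narrow peak that has moved.

- If the same peak is simply weaker, suspect the sulfur, which can crystallize out or change reactivity on storage. Prepare it the same way each time and use it at a consistent age.
- If the peak is still growing the next day, development is slow, perhaps because the lab is colder overnight. Use a bath at the paper's temperature, or 25 °C if none is given.
- If there is a different sharp peak, you probably have another cluster or isomer. Temperature alone can switch some CdS clusters, with cool nights favoring a 311 nm isomer and warmth a 322 nm one. This may not hold for your prep, so compare aliquots held at 4 and 60 °C. Also check the diluent for water or alcohol, especially if you changed bottles.
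- If there is a broad red tail or yellow color, you've grown larger particles. Check for mantle overshoot with a probe in the liquid, and shorten the heating.

Next, run old and fresh sulfur under identical conditions, splitting each diluted batch between bench and bath. Read them at 0, 2, 24 and 48 hours, keeping absorbance below 1. If all four are poor, remake the cadmium carboxylate and dry it thoroughly.

Keep any weak batches you still have, as they may just need another day.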